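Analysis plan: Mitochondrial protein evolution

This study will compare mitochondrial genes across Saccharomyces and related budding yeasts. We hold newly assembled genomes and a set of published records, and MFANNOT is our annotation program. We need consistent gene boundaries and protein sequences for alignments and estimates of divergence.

Coordinates will come from MFANNOT run with `-g 4`, because table 3 lets it choose upstream AUA codons as starts, producing false extensions that remain in frame. We will join the exons and translate them separately with each species' own code, inferred with Codetta where unknown. We will use table 3 where CUN encodes threonine and table 4 where it encodes leucine, considering a custom table where CUN is reassigned but AUA remains isoleucine. Both new and published annotations will be checked for AUG starts and agreement with curated N-termini.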